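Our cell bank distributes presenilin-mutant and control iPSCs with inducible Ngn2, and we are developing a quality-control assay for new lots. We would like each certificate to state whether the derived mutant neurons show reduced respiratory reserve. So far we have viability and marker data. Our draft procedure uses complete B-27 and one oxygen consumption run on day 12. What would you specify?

Specify 2% B-27 minus antioxidants from day 5 as the primary condition for mutant and reference lots alike. Antioxidant-rich feeding can hide the lost reserve, so your draft could fail good lots. Measure maximal divided by basal respiration, after subtracting non-mitochondrial consumption, on days 12 and 20. Ngn2 alone may require day 20, while co-inducing miR-9/9* and miR-124 can bring detection forward to day 12. Experience elsewhere is inconsistent, so validate each line alongside complete B-27 wells before setting acceptance limits, and state the medium on the certificate.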